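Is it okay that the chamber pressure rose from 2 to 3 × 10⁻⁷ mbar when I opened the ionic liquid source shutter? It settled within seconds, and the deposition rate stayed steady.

Yes, that's fine. A rise from 2 to 3 × 10⁻⁷ mbar that settles within seconds is normal when a shutter opens. Moving it releases a little adsorbed gas, and the warm source suddenly has a view of surfaces that were shielded. The steady rate suggests the source itself was undisturbed, so carry on with the deposition and use the sample as planned.

Note the base pressure, the size of the blip, the source temperature and the rate in your log, so you have a normal run to compare against. The blip may be somewhat larger after a vent or a refill, because ionic liquids take up water and air during loading. Holding the source at its working temperature with the shutter closed for an extra ten to fifteen minutes usually helps on those days.

I'd only look further if the pressure kept climbing at constant temperature, or if you saw repeated spikes along with jumps in the rate. A sustained climb can mean the liquid is starting to decompose, which calls for a lower source temperature. Repeated spikes usually mean bubbling, which calls for longer degassing at around 100 °C. Nothing you describe points to either.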